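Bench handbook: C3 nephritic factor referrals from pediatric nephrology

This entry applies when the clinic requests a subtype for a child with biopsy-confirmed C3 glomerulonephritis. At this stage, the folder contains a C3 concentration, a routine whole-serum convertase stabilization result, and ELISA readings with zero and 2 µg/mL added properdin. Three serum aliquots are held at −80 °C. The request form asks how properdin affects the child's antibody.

Never assign independence because both ELISA readings are positive. Properdin-inhibited antibodies often remain above cutoff at 2 µg/mL while testing negative functionally in whole serum. Leave the subtype undetermined until function has been compared with and without properdin.

1. Combine equal volumes of patient and normal serum, because the child's C3 may be depleted.
2. Prepare reactions with and without the properdin inhibitor Salp20, at 6.25 µg/mL of undiluted serum. This comparison matters most, because it exposes activity that properdin conceals.
3. Run assembly time courses on rabbit erythrocytes under C5 blockade, then develop lysis. The blockade separates convertase formation from the readout.
4. Read near 30 and 40 minutes without Salp20, and 50 and 60 with it. Control lysis must have reached background, which takes longer without properdin.
5. Divide mean lysis by that of identically treated pooled normal serum in the same run, to allow for run variation. Set each condition's cutoff at the healthy-donor mean ratio plus three standard deviations. Inspect outliers, since a healthy carrier can inflate it.
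6. Assign dependent for activity only with functioning properdin, inhibited for activity only under blockade, and independent for both.
7. Verify with purified immunoglobulin in properdin-depleted and normal serum. Compare strengths, because inhibited antibodies may act weakly in normal serum once purified.
8. Titrate properdin during ELISA assembly, including zero, 0.5–4 µg/mL and preferably higher. A single drop is uninformative because independent antibodies also lose signal.
9. Subtract each sample's C3b-only reading, normalize to zero properdin, and fit a three-parameter logistic curve. Compare half-maximal inhibitory concentrations and confidence intervals with local, functionally typed references. Lower values support inhibition, but thresholds are unvalidated, so function decides borderline cases.
10. Tell the clinic that an inhibited result has unknown clinical relevance. Unmasking by properdin-blocking therapy has not been shown in patients.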